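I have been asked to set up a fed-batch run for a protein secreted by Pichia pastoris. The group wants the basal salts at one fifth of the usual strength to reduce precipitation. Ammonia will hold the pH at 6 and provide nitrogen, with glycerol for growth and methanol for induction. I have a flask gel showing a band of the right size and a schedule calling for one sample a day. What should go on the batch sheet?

A band on a fermentation gel is whatever was secreted minus whatever proteases destroyed, and this recipe puts that balance at risk. The starting ammonium comes from neutralizing phosphoric acid. In mM, it is about 1.1 × acid − KOH, so dilution takes it from roughly 350 to 70. The controller follows acidity and may not maintain that reserve.

My main change is therefore to write in 5 g/L ammonium chloride, added before pH adjustment and inoculation. Without it, proteolysis can start abruptly and remove all the product between two daily samples. Nothing I add afterward will bring the protein back.

I will also measure ammonium and save supernatant every few hours from the glycerol feed onward, topping up early if ammonium heads toward zero. Reducing gels will tell me when intact product peaks, and that will be my harvest time.

Nitrogen starvation is only a plausible trigger, and the dose rests on limited experience. I can check it with paired vessels later, but this first run gets the supplement.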